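When a drug-based probe fails to single out any RNA, it is easy to conclude that the drug has no preferred target. But a capture tag built into the probe can drag down enough unrelated RNA to bury the real one, probably by binding it weakly. A handle meant only for recovery can thus alter the behaviour being measured.

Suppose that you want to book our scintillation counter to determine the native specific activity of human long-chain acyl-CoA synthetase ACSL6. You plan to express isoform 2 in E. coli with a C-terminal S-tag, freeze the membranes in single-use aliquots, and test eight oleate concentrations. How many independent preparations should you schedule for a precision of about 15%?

Every preparation would carry the same attachment, and any contacts that it adds or blocks would recur in each. Your S-tag is the counterpart of the capture tag, although the likely error is lost activity instead of extra background. Replication could give you a narrow interval around a value that is far too low.

ACSL6 with a short C-terminal tag can remain measurably active while working about ten times more slowly than N-terminally tagged enzyme, probably because its catalytic site closes poorly. Experience varies between laboratories, so please use your first booking to check.

The RNA probe can receive its tag after binding, whereas yours is encoded and must be moved. Make an N-terminal His construct with a native C-terminus, plus untagged and empty-vector controls. Express these and your original separately, subtract background, and normalise with a single antibody against ACSL6. Continue with a construct that matches untagged Vmax and Km, or with untagged enzyme itself. Then make three independent preparations and use their scatter to set the final number.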